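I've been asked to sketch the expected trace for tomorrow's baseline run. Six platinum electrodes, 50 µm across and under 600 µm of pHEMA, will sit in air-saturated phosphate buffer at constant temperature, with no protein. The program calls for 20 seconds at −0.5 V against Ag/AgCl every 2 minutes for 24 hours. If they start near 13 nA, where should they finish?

The solution won't change, but these sensors aren't passive observers. Each will carry out electrochemistry within its own coating 720 times. Wherever reading a device also works on it, I have to ask whether it returns fully to its former state, since even a minute remainder matters after hundreds of repeats.

That doesn't tell me the direction, and I would have guessed downward, from depletion or poisoning. For this design, though, the magnitude is known to rise, by something like 0.1% a pulse. Reactive products of oxygen reduction may be changing the polymer, but that hasn't been established. My sketch should climb by about two thirds, to 21 or 22 nA, with the six traces fanning apart. Anyone trusting the calibration would see oxygen that isn't there.

If we want a flat baseline, we need fewer pulses, however quickly the oxygen returns between them. One shared correction won't serve, because the sensors diverge. I'll propose moving three of the six to hourly readings, where I expect a gain near 3% and a finish around 13.4 nA. I'll average the last 5 seconds of each pulse, fit magnitude against time for both groups, and adopt the hourly schedule if it holds that steady.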